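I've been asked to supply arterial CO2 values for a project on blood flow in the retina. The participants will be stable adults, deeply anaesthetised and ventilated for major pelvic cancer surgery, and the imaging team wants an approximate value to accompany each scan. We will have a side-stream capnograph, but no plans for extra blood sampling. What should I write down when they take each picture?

If I copy the display, I'll be about 5 mm Hg low on average, since dead space dilutes exhaled gas. So straight after each scan, provided the circulation can tolerate it, I'll ask the anaesthetist for a 10-second pause at full inspiration, then a 4-second exhalation, and note its final value. That takes away the whole average deficit, leaving me 1–2 above arterial. I mustn't read this as dead space vanishing, and any single value could be about 8 out. I'll use it for these approximate values and request blood if someone turns unstable or that margin would affect treatment.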